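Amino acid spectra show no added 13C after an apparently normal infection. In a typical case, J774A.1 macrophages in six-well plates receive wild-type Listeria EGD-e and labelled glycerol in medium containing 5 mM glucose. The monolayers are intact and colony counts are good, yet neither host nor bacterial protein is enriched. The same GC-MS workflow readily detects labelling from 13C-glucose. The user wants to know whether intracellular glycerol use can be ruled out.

Remove all glucose from the labelling medium and repeat the infection. Even 2.5 mM can prevent glycerol carbon from appearing in either fraction, so the present run rules nothing out. Neither healthy monolayers nor successful labelling from glucose shows that glycerol was delivered.

Keep the cells on their normal medium until you infect them. At that point, rinse the wells and add glucose-free RPMI with 2 mM glutamine and 20 mM [U-13C3]glycerol. Check that later solutions, including any gentamicin medium, also lack glucose. End the incubation after about six hours, since these macrophages suffer during long withdrawal, and compare their viability and bacterial load with glucose-fed wells.

Process host and bacterial protein separately and correct for natural abundance. Expect a percent or two of excess 13C in the host and several times that in bacterial alanine and aspartate. This pattern supports direct use during withdrawal, but does not quantify use when glucose is available.

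The interference is only sparsely documented. To confirm it as your cause, run the original medium alongside the new one.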